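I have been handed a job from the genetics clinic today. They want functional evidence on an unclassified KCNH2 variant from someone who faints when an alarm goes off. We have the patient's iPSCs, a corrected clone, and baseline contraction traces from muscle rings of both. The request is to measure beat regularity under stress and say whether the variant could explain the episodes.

My first thought is isoprenaline, but that could steady the rings and falsely reassure us. This variant might make sympathetic neurons hyperactive, so I need the patient's neurons in the preparation. I will fuse patient-derived sympathetic organoids to both kinds of muscle, alongside fully corrected tissues. Under 100 nM atropine, I will give 30 µM nicotine and compare interval standard deviation over the first 30 seconds with baseline. Irregularity surviving propranolol could still be neuronal. The approach has little validation across variants, so I will verify coupling and treat the result as supporting evidence.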